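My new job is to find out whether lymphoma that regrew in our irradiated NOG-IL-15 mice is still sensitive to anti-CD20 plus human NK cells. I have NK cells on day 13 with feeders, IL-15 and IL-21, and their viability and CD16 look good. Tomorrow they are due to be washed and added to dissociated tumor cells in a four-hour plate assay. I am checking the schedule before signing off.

A hasty review would delay this experiment to protect mice that will never receive the cells. Freshly expanded NK cells can cause rapid weight loss when injected into irradiated IL-15 transgenic animals, which is why I would rest them without cytokines for two to four days before a transfer. Mine are going into a plate, and the mice only supply targets. I will harvest tomorrow, wash, and run target-only, antibody-only, NK-only and combination wells at several effector ratios, with the parental lymphoma alongside for comparison.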